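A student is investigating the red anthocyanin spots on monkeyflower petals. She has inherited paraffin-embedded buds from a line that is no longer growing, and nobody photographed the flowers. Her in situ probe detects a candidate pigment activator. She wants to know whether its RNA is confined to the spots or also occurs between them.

**1. Must she replace the blocks because the spots were never recorded?**

She should first examine an unstained section under brightfield with its wax intact. Although anthocyanin is soluble, snapdragon petal colour can persist through embedding and vanish only during dewaxing and subsequent processing. That observation is qualitative, and monkeyflower may behave differently.

**2. If spots are visible, how should she compare them with expression?**

She should photograph every section before dewaxing, holding exposure and white balance constant, and check the images while they can still be retaken. After hybridization, she should photograph the same fields, align them by veins and cell outlines, and trace spots and signal independently. Even a fresh flower photograph would leave her guessing which spots a shrunken slice had crossed.

**3. What could mislead her?**

Colour might have shifted, so it should occupy the expected layer and agree between adjacent sections. Residual pigment might resemble signal, which a sense control would reveal. A spot without RNA might also have expressed the gene earlier.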